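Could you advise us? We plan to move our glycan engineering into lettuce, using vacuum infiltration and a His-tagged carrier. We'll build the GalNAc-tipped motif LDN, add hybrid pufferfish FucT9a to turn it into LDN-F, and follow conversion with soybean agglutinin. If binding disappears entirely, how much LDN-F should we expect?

Your readout puts everything that fails to bind into one category, and a broad category overstates any single member. Ecologists meet this when soil fungi totalled as "plant pathogens" suggest disease pressure on a grass, although the dominant one probably lives on moss.

Your category includes branches with GalNAc masked and branches with GalNAc missing, so there may be much less LDN-F than it implies. In Nicotiana benthamiana, FucT9a wipes out binding while leaving substantial fucosylated terminal GlcNAc and limited LDN-F. Schistosome FucTD and FucTE also suppress binding, but mostly make LDN-F.

Lettuce needs its own measurement. Include FucTD, and blot with anti-LDN-F, where faint staining would suggest side products. Quote a proportion only from mass spectra of released glycans, after digesting away unfucosylated branches.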